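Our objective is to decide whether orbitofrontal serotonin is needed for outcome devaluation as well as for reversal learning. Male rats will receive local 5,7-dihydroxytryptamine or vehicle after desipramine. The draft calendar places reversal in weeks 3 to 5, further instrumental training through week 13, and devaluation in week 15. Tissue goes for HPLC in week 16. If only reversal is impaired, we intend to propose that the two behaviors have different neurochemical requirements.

The conventional analysis would confirm lesions at week 16 and then compare the two tasks, but this assumes that depletion lasts throughout. Local infusion largely spares raphe cell bodies, and orbitofrontal serotonin can climb from about a fifth of sham at three weeks to normal by about three months. Intact devaluation in week 15 could therefore reflect restored serotonin. We will proceed as follows.

1. Both tasks will move into the early postoperative weeks, using parallel groups if necessary. Every result will be reported with its time since surgery.

2. Additional rats will receive identical lesion or sham infusions and be collected at week 3, when the decisive tests start. Because a null devaluation result is informative only if depletion persists through that test, a second set will be collected when it ends.

3. These collections will carry the neurochemical power calculation. For 80% power at two-sided alpha 0.05, each group needs approximately 16 × (SD/difference)² + 1 rats. Assuming an SD of 30 percentage points, an 80-point deficit requires four, and a 50-point deficit requires seven. We will substitute our own variance and allow for losses.

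4. Raw serotonin, noradrenaline and dopamine concentrations will be compared with shams in orbitofrontal and neighboring cortex. Medial prefrontal tissue will not serve as a baseline, since its serotonin can rise after this lesion.

5. Any week 16 orbitofrontal samples are expected to read near 100% of sham. They will describe recovery and will not determine inclusion.

We will propose different requirements only if the lesion effects differ between tasks and depletion is verified for both testing periods. The added rats validate the procedure without confirming each tested animal's lesion. The recovery estimates rest on sparse evidence and do not define a curve, so we will measure the intermediate level directly.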